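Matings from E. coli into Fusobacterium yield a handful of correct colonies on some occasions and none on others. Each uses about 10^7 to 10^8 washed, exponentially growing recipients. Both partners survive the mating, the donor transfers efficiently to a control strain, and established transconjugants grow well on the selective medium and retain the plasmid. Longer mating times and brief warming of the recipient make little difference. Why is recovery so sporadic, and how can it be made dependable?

Recovery is most likely sporadic because transfer is consistently rare. With an average of one or two transconjugants per mating, chance alone gives blanks in roughly 15 to 35 percent of attempts, and a tenfold range in recipient input widens the variation. The likeliest barrier is restriction of incoming DNA, which brief warming does not reliably overcome.

For the next attempt, fix the input at 10^8 recipients per spot, set up ten to twenty spots, and plate everything across several plates. An average of five or more colonies per experiment makes chance failures rare, which is sufficient for single constructs.

In place of warming, try exposing the recipient alone to 12% (vol/vol) ethanol for 15 minutes, washing it out before adding the donor. This can raise efficiency severalfold in F. animalis, but may not carry over to every strain or species. Compare total colonies from treated and untreated halves of a culture, and reduce the dose if survival is poor.

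For a lasting improvement, identify the strain's recognition motifs through REBASE or methylation sequencing, then remove them from the plasmid or express the matching methyltransferases in the donor. A large gain in a side-by-side mating confirms restriction. In vitro methylation helps only for electroporation, because the marks are lost as the plasmid replicates in the donor.

A lesser possibility is that new transconjugants die before expressing resistance. Split a mating and give half about four hours of nonselective recovery in prereduced medium, looking for a gain beyond that due to growth. If blanks cluster by day even after scaling up, check oxygen exposure and medium batches. Should yields remain inadequate, use a restriction-deficient mutant or a more tractable strain, such as F. nucleatum ATCC 23726.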